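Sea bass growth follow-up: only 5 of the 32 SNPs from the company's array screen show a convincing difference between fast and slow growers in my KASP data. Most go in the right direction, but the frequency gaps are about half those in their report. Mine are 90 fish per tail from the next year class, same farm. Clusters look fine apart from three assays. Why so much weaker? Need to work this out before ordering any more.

My best bet is winner's curse. SNPs picked as the top hits from a large screen are partly those whose differences were inflated by chance, so they shrink on retesting. Half the gap, mostly in the right direction, suggests that many are real but modest.

Power then explains why few convince. With 90 fish per tail, the standard error of a frequency difference is about 0.05, so a true gap of 0.10 reaches nominal significance only about half the time.

Three other things could contribute:

- Their tails may have been dominated by a few families, whose associations weaken in the next year class. Ask whether they corrected for relatedness.
- Their tails may have been more extreme, or differed in sex ratio, since females grow faster. Compare selection percentages, ages and sexes.
- If they screened pools, measurement error adds to the inflation. Running KASP on their original fish would show how much.

Before ordering, drop the three poor assays, confirm allele coding and plot your gaps against theirs. General shrinkage fits winner's curse or milder tails, while a few full-sized effects among zeros suggests many false positives.

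I'd spend next on more fish for the best five to ten SNPs, fitting family and sex. Around 200 per tail gives roughly 80% power for a 0.10 gap at P below 0.05.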